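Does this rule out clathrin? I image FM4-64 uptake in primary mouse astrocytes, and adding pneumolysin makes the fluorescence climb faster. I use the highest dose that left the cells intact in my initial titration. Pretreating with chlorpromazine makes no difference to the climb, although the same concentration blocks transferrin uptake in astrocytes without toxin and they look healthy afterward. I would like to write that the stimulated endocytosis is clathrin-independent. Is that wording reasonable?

Best answer: Not yet. You know that the cells tolerate each agent separately, but your conclusion comes from dishes that received both. Chlorpromazine can make an otherwise sublytic dose of pneumolysin damaging, and inhibition that is visible at a low toxin dose can vanish at a higher one. Dye leakage or repair-associated uptake might fill in the missing signal. That mechanism is unproven and the evidence for the interaction is narrow, so check it in your astrocytes. Transferrin uptake without toxin cannot reveal it.

1. Prepare several toxin dilutions reaching well below your present dose. At each, run vehicle, chlorpromazine, toxin and both together. Do not borrow a dose from another cell type.

2. In every group, divide propidium iodide-positive cells by total cells during the period in which you record uptake. The count in the combination matters most.

3. Keep doses at which toxin still stimulates uptake, fewer than about 5% of cells are positive, and the drug adds no damage. If it sensitizes the cells, lower the toxin and compare at matched cytotoxicity. If nothing qualifies, switch drugs.

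4. Divide each trace by its starting fluorescence, then by the similarly scaled trace without toxin. Pair toxin with vehicle, and the combination with chlorpromazine alone. Compare the areas under these ratio curves within each experiment.

5. Retain transferrin as evidence that the drug works, and add unrelated perturbations, such as dynasore and potassium depletion, with the same damage counts.

If the block disappears only where damage rises, those doses cannot identify the route. If several validated treatments fail across doses in intact cells, independence becomes credible for bulk membrane uptake, although entry of the toxin itself needs its own test. For now, write only that chlorpromazine did not reduce uptake at the dose tested.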